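When you validate a short yes/no questionnaire with a Rasch model, filling blanks with the likeliest answer given both person and item creates false misfit. With one pass of rounded Rasch predictions, expect the Q1 fit test at the 5% level to reject a true model about a fifth of the time when 10% of answers are missing, and most of the time when 20–30% are. This happens even with completely random missingness, so you risk discarding sound items.

Rounding causes most of the excess: drawing answers at random from the same probabilities brings rejection close to 5%. Repeated refitting and rounding is no cure, and draws from logistic regressions still reject two to five times too often.

Nor does passing Q1 vindicate a method. With 20% missing completely at random, filling in each person's rounded mean keeps rejection near 5%, yet more than doubles the latent variance and inflates reliability and scalability.

Proceed as follows.

1. Fit all observed answers by marginal maximum likelihood without imputing, and compute scalability H pairwise. This leaves latent variance and difficulty spread nearly unbiased. Expect somewhat lower reliability, and about 10% false rejection at 20% missing.
2. If you need a completed table, estimate ability θ and difficulty δ, then draw "yes" with probability 1/(1 + exp(δ − θ)). A workable rule is to impute only for people who answered more than half the items, keeping the others' observed answers. These draws shrink the variance of the difficulties by one to two thirds.
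3. Cross-check fit on complete cases, where false rejection stays around or below 5%. A pass is weak evidence, as the smaller sample may miss real misfit. Complete cases also bias mean ability and difficulty spread when nonresponse depends on the trait.

When nonresponse depends on the trait and reaches 20–30%, none of these methods gets every index right.

This guidance holds for simulated five-item scales with several hundred respondents and 10–30% missingness, whether completely random or dependent on item or trait. What happens with longer or ordinal scales, other fit tests or multiple imputation isn't established, so check whatever your design. Simulate many datasets from your unimputed fit, delete answers at your own rates, both randomly and by ability, and rerun your analysis. Compare rejection rates and estimates with those from the undeleted data.

Report difficulties and latent variance from the unimputed fit. Before dropping any item, see whether the misfit persists with Rasch draws or complete cases.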